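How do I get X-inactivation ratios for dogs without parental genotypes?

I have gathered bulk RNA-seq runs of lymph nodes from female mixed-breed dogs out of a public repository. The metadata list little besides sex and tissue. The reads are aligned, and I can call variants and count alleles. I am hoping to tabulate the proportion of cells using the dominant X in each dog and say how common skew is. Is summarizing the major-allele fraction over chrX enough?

Your counts come from many cells, each expressing mainly one X, so an uneven mosaic does produce uneven alleles. But counts also reflect whatever else happened to the sample. Blend a heterozygote's RNA half and half with a homozygote's, and that site reads 3:1 on any chromosome. A small minority of public runs really are imbalanced on autosomes, although nobody has established that mixing is why. Bias filters, small error bars and a flat profile along chrX will not reveal them, so your summary would make skew look too common.

Start by getting the X estimate. Correct for mapping bias, keep sites with at least ten reads supporting each allele, and reduce to the highest-depth SNP per gene. Throw out SNPs whose reference fraction, averaged over dogs, is below 0.40 or above 0.60. Fold the remaining fractions using x = max(r, 1 − r). Provided ten SNPs remain, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, bounding μ at 0.5 and 1. Among dogs initially scoring at least 0.70, find megabase bins averaging less than about 0.65, lowering both values if such dogs are scarce. Remove these likely pseudoautosomal or escape regions and refit.

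Next comes the part that decides whether you can use that number. **Process each dog's two autosomes closest in size to chrX with identical calling, SNP filters and fitting, and exclude the dog if either reaches 0.60.** Scatterplots of each chromosome against the other two should show most autosomal values at 0.50–0.60, but see for yourself. When all three are high, the effect is global. Dogs can also have just one high autosome, which still disqualifies the sample because the same influence might act on the X.

For dogs that pass, tabulate μ as the approximate proportion of cells sharing an active X, without assigning a parent. This empirical screen leaves X-specific artifacts possible, and estimates below 0.60 may just be balance. Avoid highly inbred animals, and note that finding nearly total skew takes DNA genotypes.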